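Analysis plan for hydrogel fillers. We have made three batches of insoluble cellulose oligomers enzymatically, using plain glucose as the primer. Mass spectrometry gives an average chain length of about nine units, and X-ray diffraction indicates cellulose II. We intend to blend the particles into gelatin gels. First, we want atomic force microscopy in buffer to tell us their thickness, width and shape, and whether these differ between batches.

AFM images arise when a tip follows particles that have settled on a support, so they reflect the support as well as the material. Short p-nitrophenyl cello-oligomers appear as rigid sheets on mica but as soft, round, badly tracked features on graphite. Their heights are similar, so a sensible thickness cannot vouch for an outline. That evidence is limited and largely qualitative, and our chains differ in length and end group. We will therefore image one batch on both supports first. We will then use mica throughout, provided it gives stable, well-tracked outlines.

1. We will disperse each batch in water at about 4 mg/mL and spread 60 µL over about 1 cm² of freshly cleaved, untreated mica.
2. After 16 hours of air-drying at room temperature, we will rinse with deionised water and blow off droplets gently with carbon dioxide.
3. We will surround the mica with nail polish, let it set, mount the sample and add about 220 µL of 50 mM sodium acetate, pH 5.0.
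4. We will use tapping mode with a probe of about 0.25 N/m and 5 nm radius, keeping the force low to avoid displacing sheets.
5. We will take several height profiles across each isolated sheet and exclude overlapping aggregates. If fields are crowded, we will reduce the loading equally for all batches.
6. We will require matching trace and retrace, and outlines that survive rescanning. Phase will only support judgements of rigidity, because adhesion also affects it.

Roughly upright chains should give a thickness of 0.5 nm times the degree of polymerisation, or about 4.5 nm here. Twice that would suggest double sheets or longer chains.

Our report will describe mica-bound, dried and rehydrated particles. Either surface may reorganise or select assemblies, the effect of drying is unknown, and dilute, never-dried deposition remains untested.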